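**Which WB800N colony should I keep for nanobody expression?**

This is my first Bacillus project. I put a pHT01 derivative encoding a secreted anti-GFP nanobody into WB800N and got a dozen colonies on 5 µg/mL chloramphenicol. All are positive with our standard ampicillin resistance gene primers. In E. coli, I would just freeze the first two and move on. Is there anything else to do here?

Extract the plasmid from your candidates and see it on a gel before you keep any of them. Your primers should amplify from plain WB800N, because both it and WB800 have an old pBR322-based plasmid embedded at ispA. That DNA carries bla, the ColE1 origin, a large piece of tetA and cat, which is inactivated by neo in your strain. It also gives your vector somewhere to recombine, so a colony can survive chloramphenicol with no replicating plasmid and make little or no nanobody.

If you can get KO7, retransform into that. It is free of these leftovers, and removing wprA gives it the same eight extracellular protease deletions. To use your present colonies, work in this order.

1. Streak several to single colonies. Include untransformed WB800N in everything below.
2. Run PCR with one primer in the vector and one in the nanobody gene. Discard negatives, but remember that positives may be chromosomal.
3. Patch onto neomycin. Failure to grow points to incoming cat having replaced the inactivated version. Growth does not clear a clone.
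4. Give the cells 1 mg/mL lysozyme at 37 °C for 30 minutes, then miniprep.
5. Load undigested and digested samples next to the DNA you transformed with. You need both free plasmid and the entire predicted band pattern, and the host lanes must show neither.
6. If the lanes are too faint, recover plasmids in E. coli and digest several. Trust this less, as an occasional excised circle can give colonies too.
7. Bank the clones that pass. Repeat the check after production cultures and whenever output drops.

Passing does not exclude an additional integrated copy. If you care about that, amplify chromosome-vector junctions or assemble the genome de novo, since reference mapping alone overlooks foreign DNA. There is no good figure for how often integration occurs, so don't assume it explains a poor yield. With the plasmid confirmed, another signal peptide is worth trying.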